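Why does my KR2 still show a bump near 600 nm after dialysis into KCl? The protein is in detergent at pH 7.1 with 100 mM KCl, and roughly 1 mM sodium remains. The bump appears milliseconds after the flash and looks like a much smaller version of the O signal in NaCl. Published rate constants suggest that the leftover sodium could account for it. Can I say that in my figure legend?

Run a potassium-free control first, replacing KCl with N-methyl-D-glucamine chloride at identical residual sodium, pH and ionic strength. That bulky cation is not pumped, whereas potassium weakly is. Whatever the rate constants suggest, 1 mM sodium gives barely any O near neutral pH, so assign the excess over this control to potassium. Labs disagree here and a general salt effect is possible, so check that the bump grows as potassium replaces the bulky cation. A flat control would not prove proton pumping, because O amplitude can change while transport does not.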